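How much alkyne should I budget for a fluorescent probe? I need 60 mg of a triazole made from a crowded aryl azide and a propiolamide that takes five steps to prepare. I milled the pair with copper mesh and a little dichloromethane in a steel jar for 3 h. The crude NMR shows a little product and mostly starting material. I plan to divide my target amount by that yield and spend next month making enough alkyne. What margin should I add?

Best answer: Don't budget from that yield yet, because it could be several times below what mesh can deliver. Add sodium ascorbate and mill for 6–8 h first. A reductant sounds pointless when metallic copper must be oxidized to Cu(I), yet it can roughly triple the early yield, and longer milling adds more. It may release Cu(I) from surface oxides, although that is unproven.

Confirm that your azide tolerates heat and impact and contains no sodium azide, which forms explosives with copper or dichloromethane. Combine 0.025 mmol alkyne, 1.5 equiv azide, 1.0 equiv ascorbate and acid-rinsed, dried mesh at eight times the alkyne's mass. Add 0.23 µL dichloromethane per milligram of solids, counting the mesh. Mill at 30 Hz and check NMR against an internal standard at 3, 6 and 8 h, continuing while conversion rises. The evidence covers few substrates, so run an ascorbate-free jar alongside.

Then divide your target moles by the new fractional isolated yield. Scale up gradually in a shielded jar, repeating the time course before you commit your stock.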